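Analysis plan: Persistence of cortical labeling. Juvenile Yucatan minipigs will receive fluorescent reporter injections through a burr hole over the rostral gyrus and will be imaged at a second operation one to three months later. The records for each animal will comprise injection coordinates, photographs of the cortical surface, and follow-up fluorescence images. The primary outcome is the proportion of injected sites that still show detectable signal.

Each follow-up image samples only the cortex that the growing skull has left exposed. Remodeling tends to cover the lateral side, so counting every unseen site as negative would understate persistence. Injections will therefore be placed medially within the hole. Unseen sites will be traced by their vessels and reimaged after lateral bone removal. We will divide positive sites by sites actually inspected and report those still covered separately. Because support for this pattern is qualitative, we will check it by comparing rim distances between operations.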